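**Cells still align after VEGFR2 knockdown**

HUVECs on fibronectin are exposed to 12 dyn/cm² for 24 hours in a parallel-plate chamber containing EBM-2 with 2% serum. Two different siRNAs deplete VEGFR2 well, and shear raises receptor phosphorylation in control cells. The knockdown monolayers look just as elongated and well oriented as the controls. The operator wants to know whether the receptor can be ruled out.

**Likely cause:** This outcome is expected in EBM-2 with 2% serum, where VEGFR2 is activated by shear without being required for either shape response. In M199, its depletion suppresses both, whether or not growth supplements are present. Ordering a third siRNA would leave that cause untouched.

**Remedy:**

1. Repeat control and knockdown channels in both M199 and EBM-2, using the same donor, 2% serum and antibiotics.
2. Add Tie-2 knockdown, which should impair both responses in either base. Look for slight cell loss in low-serum M199.
3. Introduce the flow media four hours early, then apply 15 dyn/cm² for 24 hours.
4. Fit ellipses to VE-cadherin borders, covering over 500 cells and at least five fields per channel. Record major/minor axis ratio, parallel fraction and perpendicular fraction for each channel.
5. Test whether medium and knockdown interact.

**Interpretation:** Report a defect confined to M199 as a medium-dependent requirement. Support for this effect is still narrow and the mechanism is unknown, so confirm it locally. Do not count on added VEGF to restore dependence in EBM-2.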